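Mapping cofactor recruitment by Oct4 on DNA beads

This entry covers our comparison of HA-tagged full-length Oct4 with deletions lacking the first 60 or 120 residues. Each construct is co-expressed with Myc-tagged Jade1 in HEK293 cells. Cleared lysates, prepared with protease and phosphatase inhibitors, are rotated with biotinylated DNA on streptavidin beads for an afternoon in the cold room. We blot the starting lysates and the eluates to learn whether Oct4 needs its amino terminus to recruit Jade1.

The shortened proteins will spend hours in lysate whose proteasomes are largely uninhibited. A deletion can expose a region that invites degradation even in the cold, making the construct look like a poor recruiter. Starting lysates cannot reveal that loss, so the first three steps matter most.

1. Add fresh MG-132 at lysis to 20 µg/mL (about 42 µM), diluting a 10 mg/mL DMSO stock 1:500. Keep the usual inhibitors, which cover other enzymes.
2. Treat all lysates alike, including controls, and supplement the dilution and binding buffers. This keeps protection equal and continuous.
3. Run a pilot with MG-132 against DMSO alone. Blot the whole reaction for HA and Myc at the start and end, including the beads so that capture is not mistaken for loss. Calculate survival as final signal divided by starting signal. Unless it is near one for every construct and Jade1, shorten binding or adjust the inhibitors. Normalization cannot repair a mostly degraded bait.
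4. Use DNA carrying the MORE element. Oct4 binds this site as a dimer and recruits Jade1 better there than on a simple octamer.
5. Bind for four hours at 4 °C in 100 mM KCl, then wash three times at the same salt concentration. These conditions preserve the interaction.
6. Measure Jade1 in every input. Full-length Oct4 can lower co-expressed Jade1, which gives a deletion an unearned advantage.
7. Divide bound Jade1 by input Jade1, and subtract the corresponding ratio for a Jade1-only lysate to remove background. Compare at similar Oct4 recovery. If inputs differ greatly, express Jade1 separately and add equal amounts.

Support for this treatment is thin, and the minimum effective dose is unknown, so rely on your pilot. MG-132 also inhibits calpains and some cathepsins, so protection does not identify the responsible enzyme. It cannot restore protein lost before lysis.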